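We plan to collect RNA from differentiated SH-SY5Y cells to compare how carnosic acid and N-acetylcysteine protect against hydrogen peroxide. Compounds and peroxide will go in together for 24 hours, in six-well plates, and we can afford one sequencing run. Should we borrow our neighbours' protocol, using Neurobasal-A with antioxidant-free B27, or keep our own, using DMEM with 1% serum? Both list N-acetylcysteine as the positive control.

Best answer: Either way, you are asking two unlike agents to show what they can do in a single setting. If it suits only one, the other will look less capable than it is. In medaka fish eggs, for instance, the conventional injection into cytoplasm conceals how productive one DNA construct can be in the yolk.

For you, that setting is the medium. Choose badly and you could sequence cells that were never rescued, then interpret their injury response as a distinct mode of protection.

Borrow the protocol. Carnosic acid gives little or no rescue in DMEM with 1% serum, but protects in Neurobasal with no pretreatment. This is an unexplained observation with a narrow evidence base. N-acetylcysteine protects in both, so its place in both protocols doesn't make them interchangeable.

Switch to serum-free Neurobasal-A with 0.4% antioxidant-free B27 the day before treatment. Titrate peroxide afresh, because your DMEM dose will hit harder there. Then pilot 5–10 µM carnosic acid and 1 mM N-acetylcysteine, and verify rescue by both WST-1 and LDH before you collect RNA.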